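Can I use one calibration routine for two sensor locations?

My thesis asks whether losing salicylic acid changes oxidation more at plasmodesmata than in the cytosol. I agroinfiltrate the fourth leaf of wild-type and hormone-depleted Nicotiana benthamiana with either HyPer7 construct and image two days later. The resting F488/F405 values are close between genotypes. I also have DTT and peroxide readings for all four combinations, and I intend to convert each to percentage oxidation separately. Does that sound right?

Best answer: Only if DTT really lowers the ratio in all four. Salicylic-acid-depleted leaves can respond to it by oxidising HyPer7 in either location, even when resting values look normal. You would then subtract too large a baseline and could invent a genotype effect, or even get negative percentages. The evidence covers one species and one dose, so run 10 mM DTT beside mock infiltration yourself and read both at three minutes.

For an independent floor, co-express ascorbate peroxidase (APX) directed to the same place as each sensor, and verify it against leaves without APX. Use whichever treatment alone reliably goes lowest. Keep DTT away from APX leaves, because it can drive their ratio up.

Get your ceiling from APX-free leaves three minutes after 10 mM peroxide, checking for a plateau across 0.1–10 mM. Then compute 100 × (R − floor)/(ceiling − floor).

If the depleted plants give no trustworthy floor, borrow each sensor's wild-type endpoints for both genotypes and call the result wild-type-referenced. With unequal ceilings, divide by wild-type mock instead. Any real genotype effect should show in your raw ratios too.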